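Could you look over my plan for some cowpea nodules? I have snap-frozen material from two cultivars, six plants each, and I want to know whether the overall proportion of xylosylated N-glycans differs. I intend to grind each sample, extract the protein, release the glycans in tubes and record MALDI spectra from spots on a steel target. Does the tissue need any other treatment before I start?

Your frozen nodules are suitable as they are. Formalin fixation and paraffin embedding matter when glycans are released from plant sections for imaging. Unfixed sections can come up blank, perhaps because their glycoproteins wash off or remain out of the enzyme's reach. You are collecting the protein and digesting it in solution, so neither concern applies, and crosslinking would only hinder extraction.

Grind under liquid nitrogen, extract and precipitate the protein, and take equal amounts from each plant. Digest with pepsin, inactivate it, and release the glycans with PNGase A near pH 5. PNGase F would miss those with core α1,3-fucose. Remove peptides on C18, desalt on graphitized carbon and spot with DHB matrix. For each plant, divide the summed xylosylated glycan signal by the total N-glycan signal, then compare cultivars.

Labs report mixed results with plant glycan preparations, so first run one spare sample alongside horseradish peroxidase and a control without PNGase A. If release is clear, process the rest.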